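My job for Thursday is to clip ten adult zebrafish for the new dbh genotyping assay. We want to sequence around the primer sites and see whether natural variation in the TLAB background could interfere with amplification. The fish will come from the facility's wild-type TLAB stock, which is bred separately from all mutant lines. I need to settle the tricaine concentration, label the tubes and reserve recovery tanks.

Seeing dbh and fin clipping together makes me pause over the dose. Adults homozygous for the mutation often die after a clip at 0.16 mg/ml tricaine and survive at 0.08 mg/ml. That's no more than anecdote, but I'd act on it for known homozygotes. I'd also try the lower dose on an untyped incross of carriers, where about one fish in four would be homozygous.

Could any of Thursday's fish be one? They come from the wild-type stock, which isn't bred with the mutants, so no. They share the TLAB background with the affected fish, but the concern is about animals carrying two mutant copies. Here dbh is just the locus I'll be amplifying.

Halving the dose would therefore protect no vulnerable fish, and it might leave these ones too lightly anesthetized for a cut. The standard concentration is appropriate for ordinary wild types.

I'll make up 0.16 mg/ml, check that each fish is unresponsive, take the clip and watch it recover in system water as I always do.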